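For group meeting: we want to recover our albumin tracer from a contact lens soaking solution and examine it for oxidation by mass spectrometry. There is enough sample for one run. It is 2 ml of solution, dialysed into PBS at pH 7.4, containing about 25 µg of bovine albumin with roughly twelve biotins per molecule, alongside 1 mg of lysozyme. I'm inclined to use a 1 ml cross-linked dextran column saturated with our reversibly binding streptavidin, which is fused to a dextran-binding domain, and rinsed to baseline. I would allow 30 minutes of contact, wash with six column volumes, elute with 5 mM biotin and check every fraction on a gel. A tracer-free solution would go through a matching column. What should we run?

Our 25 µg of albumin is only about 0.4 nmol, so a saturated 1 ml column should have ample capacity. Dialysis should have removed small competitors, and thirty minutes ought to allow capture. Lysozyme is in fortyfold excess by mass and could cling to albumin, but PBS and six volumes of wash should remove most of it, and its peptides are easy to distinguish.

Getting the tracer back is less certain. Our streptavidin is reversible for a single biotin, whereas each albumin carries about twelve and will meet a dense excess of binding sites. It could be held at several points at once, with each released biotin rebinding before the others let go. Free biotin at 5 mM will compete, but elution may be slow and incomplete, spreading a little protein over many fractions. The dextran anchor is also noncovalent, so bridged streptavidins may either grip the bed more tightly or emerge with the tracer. Do the quantities make either worry large enough to change the method? Biotin at 5 mM supplies 5 µmol per ml, whereas a bed holding even a few milligrams of fusion would offer only around a hundred nanomoles of sites. Nearly every site that opens should therefore be filled by free biotin before the albumin can rebind. That points to a trailing peak more than permanent capture, and the multiple contacts should help a reversible binder keep its load through the wash.

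The bed has also been rinsed to baseline, so loosely held fusion should mostly be gone. Any that follows will show on the gel and give peptides distinct from albumin's. Since our load occupies only a small share of the sites, we gain nothing from a larger or denser bed.

We will run the saturated 1 ml fusion column as planned, with 30 minutes of contact, six volumes of wash, 5 mM biotin and the matching blank. We will keep collecting through the tail before pooling.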